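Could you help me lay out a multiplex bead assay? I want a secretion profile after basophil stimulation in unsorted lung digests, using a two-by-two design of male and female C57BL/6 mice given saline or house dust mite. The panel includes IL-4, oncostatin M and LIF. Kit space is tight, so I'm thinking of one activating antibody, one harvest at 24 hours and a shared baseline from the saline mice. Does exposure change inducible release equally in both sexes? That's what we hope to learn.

The customary design takes any established basophil activator and lets cytokines accumulate overnight, but here that can hide the response, whatever instrument reads it. In naive C57BL/6 lung digests, Ba13 at 1 µg/mL leaves your three analytes at control levels. MAR-1 at that concentration induces them, and it also works after dust mite exposure. Harvest early, because by 24 hours background has climbed and LIF no longer stands above it.

Since labs report differing outcomes, reserve a few setup wells for one digest treated with MAR-1 at 1 µg/mL, Ba13 at that dose and a higher one, and matched isotypes. Read your panel at 3 hours. Either Ba13 dose is usable if it works. If neither antibody does, inspect basophil numbers, viability and the bead assay.

Process the animals as follows.

1. Incubate perfused, minced lung at 37°C in supplemented DMEM with collagenase IV (1.6 mg/mL) and DNase I (100 µg/mL). Draw it through an 18-gauge needle at 30 minutes and stop at 45.
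2. Strain through 70 µm mesh, lyse erythrocytes, and use flow cytometry to count basophils, mast cells and other FcεRIα-positive cells.
3. Seed 96-well plates with a million cells per well in 200 µL of serum-containing DMEM.
4. Give each of the four groups its own unstimulated, isotype and 1 µg/mL MAR-1 wells. Dust mite can raise basal oncostatin M, which a shared saline baseline would count as triggered release.
5. Take supernatants at 3 hours and run the beads, looking for IL-4 above isotype to confirm activation.

Naming basophils as the source would require depletion or purification. For this experiment, compare the MAR-1 increase over isotype across your four groups and report it as release from whole lung digest.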